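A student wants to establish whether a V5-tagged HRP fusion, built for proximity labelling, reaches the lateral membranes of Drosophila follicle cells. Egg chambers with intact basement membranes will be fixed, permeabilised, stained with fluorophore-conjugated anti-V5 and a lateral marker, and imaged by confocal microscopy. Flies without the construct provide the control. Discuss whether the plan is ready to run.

Model answer: Position is being inferred from a label, which is unsafe if the label can leave its source. For example, a nucleotide made in one liposome probably escapes into others, making inactive genes appear productive. In follicle cells, HRP given 500 µM substrate for one minute deposits biotin mainly on distant basement membrane, and the reaction has to be reduced until the pattern fits the bait.

Such displacement depends on the enzyme generating diffusible radicals. This student supplies neither substrate nor peroxide, and the fluorophore is held on the fusion itself by an antibody. There is no reaction product to travel to the matrix.

The plan is ready. The student should stain as proposed, image both genotypes at identical settings, and read specific V5 signal overlapping the lateral marker as the fusion's location.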